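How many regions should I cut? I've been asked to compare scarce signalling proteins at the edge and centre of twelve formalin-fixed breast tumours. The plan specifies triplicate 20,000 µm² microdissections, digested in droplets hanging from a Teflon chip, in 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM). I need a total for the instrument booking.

The arithmetic gives 72, but it assumes that a recipe meant for tubes suits an almost wall-free container. A protective ingredient can turn into a handicap when there's little to protect against, and replication doesn't remove a handicap that all replicates share.

DDM probably has little adsorption to stop on this chip. If it costs me coverage, scarce proteins are the likeliest casualties, and I could spend 72 runs collecting missing values.

Hanging droplets can give their highest counts with no DDM and progressively fewer with more. That is unexplained, and experience elsewhere is mixed, so I'll book a pilot first. Five matched regions will get 13 µL of plain 25 mM TEAB, a better starting strength, and five will get the same with 0.1% DDM. That makes 82 regions, plus blanks. I'll search the pilot arms separately and run the study detergent-free unless DDM wins.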